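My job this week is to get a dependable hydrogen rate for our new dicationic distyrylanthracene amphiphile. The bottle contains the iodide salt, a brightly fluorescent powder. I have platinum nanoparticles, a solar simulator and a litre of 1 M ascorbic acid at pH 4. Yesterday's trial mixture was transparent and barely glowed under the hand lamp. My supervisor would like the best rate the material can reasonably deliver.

Most people would trust the concentrated donor to aggregate the dye, then anneal for better crystals. I expect both choices to hurt. Ascorbate can dissolve even the iodide salt, and freely moving dye is inactive. I'll supply extra sodium iodide, titrating around 25 mM until emission flattens and microscopy shows particles. This anion binds into the aggregates without stopping platinum catalysis. Then I'll purge and illuminate promptly, with a no-salt vial for comparison. Quickly formed particles may be tenfold more active than annealed ones, though replication is sparse, so I'll check one heated sample.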